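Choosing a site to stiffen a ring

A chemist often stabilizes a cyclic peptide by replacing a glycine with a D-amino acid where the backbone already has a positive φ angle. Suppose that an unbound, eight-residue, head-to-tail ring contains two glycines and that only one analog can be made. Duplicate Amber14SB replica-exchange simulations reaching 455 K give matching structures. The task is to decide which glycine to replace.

The choice depends on having the right fold. Duplicates can share a wrong one, because the concerted ψ flips needed to leave it may remain rare at 455 K. Check for reversible flips, then change the temperature ceiling, sampler and ψ parameters one at a time. A fold that fades at 300 K under a hotter ladder was probably trapped.

Read φ from the largest cluster in an equally weighted pool of Amber96 and Amber14SB, each sampled by replica exchange and simulated tempering. Different protocols tend to share the native fold and make different mistakes.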